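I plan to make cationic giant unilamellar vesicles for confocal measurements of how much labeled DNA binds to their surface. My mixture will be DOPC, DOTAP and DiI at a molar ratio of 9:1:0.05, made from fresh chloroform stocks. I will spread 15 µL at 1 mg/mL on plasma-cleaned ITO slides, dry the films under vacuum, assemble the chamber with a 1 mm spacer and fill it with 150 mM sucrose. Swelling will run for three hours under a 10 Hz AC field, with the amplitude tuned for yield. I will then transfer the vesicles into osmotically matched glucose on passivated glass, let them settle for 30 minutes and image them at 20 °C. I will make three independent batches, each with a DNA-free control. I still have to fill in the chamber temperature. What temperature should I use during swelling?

The swelling temperature mainly has to keep the whole film fluid, so that it hydrates evenly and buds off vesicles of similar composition. DOPC melts at about minus 17 °C, and DOTAP, with the same oleoyl chains, is also fluid well below room temperature. My mixture should therefore be tens of degrees above its transition on the bench. The DiI has saturated chains, but at roughly half a mole percent it is too dilute to create a gel phase.

Uneven mixing would matter, because DNA binding depends on the local density of DOTAP. However, I have no cholesterol or high melting bulk lipid to drive demixing, and the matching chains and repulsion between charged headgroups both favor a uniform membrane. The usual reason for swelling at 50 or 60 °C does not apply here.

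Could warmth still help the film lift off? The cationic lipid may cling to the plasma-cleaned oxide, but charged bilayers repel each other strongly in salt-free sucrose, which helps the upper layers separate. With three hours and an adjustable amplitude, I expect enough vesicles without heating. Any DOTAP left on the slide could shift the composition somewhat from nominal, though I have no good reason to think that a hotter chamber would reliably correct that.

Heating also has costs. Three warm hours on live electrodes would speed oxidation of the double bonds and hydrolysis of the esters, and any fatty acid released would offset some of the positive charge that I need for binding. Evaporation from an imperfect seal could concentrate the sucrose and upset the glucose match. Cooling afterward would shrink the membrane area and change its tension. All of these should be minor if I swell close to the imaging temperature, and going colder would only slow hydration.

I am confident that the ordinary choice is right for these lipids. I will swell all three batches at room temperature, enter 20 °C in the protocol to match the imaging, and go ahead as planned.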